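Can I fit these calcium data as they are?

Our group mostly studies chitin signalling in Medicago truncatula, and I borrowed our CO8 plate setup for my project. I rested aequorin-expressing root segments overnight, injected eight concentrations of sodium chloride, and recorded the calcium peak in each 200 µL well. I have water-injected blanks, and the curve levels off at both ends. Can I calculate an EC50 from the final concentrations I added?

Best answer: Yes. The added dose misleads when tissue destroys the stimulus during the recording. That happens with CO8, which Medicago root chitinases can halve in about 10 minutes, so those assays benefit from acetazolamide before and during exposure. Your stimulus is sodium chloride, which chitinases cannot break down, so the inhibitor would have nothing to protect. Subtract the water blank, fit a four-parameter logistic curve to peak calcium against final salt concentration, and report the EC50 with its confidence interval.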